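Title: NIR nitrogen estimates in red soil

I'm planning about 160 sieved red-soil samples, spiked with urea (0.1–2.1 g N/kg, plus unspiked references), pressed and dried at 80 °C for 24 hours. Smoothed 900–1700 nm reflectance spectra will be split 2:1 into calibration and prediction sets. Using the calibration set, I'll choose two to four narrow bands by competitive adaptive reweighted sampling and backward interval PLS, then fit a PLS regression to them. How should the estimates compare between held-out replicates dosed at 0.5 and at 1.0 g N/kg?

The first thing I'd weigh is whether two to four bands can separate urea from the soil background. Urea has N–H overtone absorption around 1460–1530 nm, beside the water and clay hydroxyl features near 1400–1450 nm. Across varied soils, so few bands could struggle. Here, though, you are varying one compound in a sieved, pressed and dried matrix, and red soil's strongest iron oxide absorptions lie mostly at shorter wavelengths. One or two informative bands plus a baseline reference should carry most of the useful signal. Prediction error would have to approach the 0.5 g N/kg gap to obscure the group difference, and roughly 0.1–0.3 g N/kg seems more plausible.

Drying could also lose some nitrogen through urea hydrolysis and ammonia release. However, 80 °C is well below urea's melting point, drying soon curtails urease activity, and typically acidic red soil retains ammonium. Any consistent proportional loss would also be absorbed into a calibration against dose.

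I'd expect the held-out 1.0 g N/kg replicates to read clearly higher, averaging about 0.5 g N/kg above the lower dose, with slight compression and occasional individual overlap possible. They should centre near 0.5 and 1.0 if you calibrate on added nitrogen, or near those values plus native nitrogen if you calibrate on total nitrogen.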